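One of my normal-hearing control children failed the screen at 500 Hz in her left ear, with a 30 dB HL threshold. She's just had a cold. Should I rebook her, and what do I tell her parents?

Yes, rebook her for about four to six weeks from now. A mild low-frequency loss in one ear just after a cold is most often due to fluid or negative pressure in the middle ear, which usually clears by itself. Hold off on her experimental session, and flag any data you've already collected.

Room noise or a poorly seated earphone can also raise a 500 Hz threshold, so if she's still with you, reseat it and retest. Add tympanometry if you can, since a flat trace or markedly negative pressure would point to the middle ear.

To her parents, you could say: "In her left ear, she needed one low note a little louder than we'd expect. That's common after a cold and usually clears in a few weeks. Ours is only a research screen, so it can't diagnose anything, and we'd like to check again in about a month. Please see her doctor sooner if she has earache, fever or discharge, or if you already had concerns about her hearing. A sudden drop in hearing or marked dizziness needs to be seen the same day." Give them the result in writing, ask about previous ear trouble, and follow your ethics protocol for incidental findings. I'd avoid the word "failed", especially in front of her.

When she returns, repeat the whole screen in both ears. If she passes, she can join the controls as usual, provided her ear history meets your criteria. If she doesn't, leave her out for now and refer her through her doctor for a full hearing assessment, including bone conduction, with copies of both results.

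It's worth phoning a couple of days beforehand to check that she hasn't caught another cold, which could save the family a wasted trip.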